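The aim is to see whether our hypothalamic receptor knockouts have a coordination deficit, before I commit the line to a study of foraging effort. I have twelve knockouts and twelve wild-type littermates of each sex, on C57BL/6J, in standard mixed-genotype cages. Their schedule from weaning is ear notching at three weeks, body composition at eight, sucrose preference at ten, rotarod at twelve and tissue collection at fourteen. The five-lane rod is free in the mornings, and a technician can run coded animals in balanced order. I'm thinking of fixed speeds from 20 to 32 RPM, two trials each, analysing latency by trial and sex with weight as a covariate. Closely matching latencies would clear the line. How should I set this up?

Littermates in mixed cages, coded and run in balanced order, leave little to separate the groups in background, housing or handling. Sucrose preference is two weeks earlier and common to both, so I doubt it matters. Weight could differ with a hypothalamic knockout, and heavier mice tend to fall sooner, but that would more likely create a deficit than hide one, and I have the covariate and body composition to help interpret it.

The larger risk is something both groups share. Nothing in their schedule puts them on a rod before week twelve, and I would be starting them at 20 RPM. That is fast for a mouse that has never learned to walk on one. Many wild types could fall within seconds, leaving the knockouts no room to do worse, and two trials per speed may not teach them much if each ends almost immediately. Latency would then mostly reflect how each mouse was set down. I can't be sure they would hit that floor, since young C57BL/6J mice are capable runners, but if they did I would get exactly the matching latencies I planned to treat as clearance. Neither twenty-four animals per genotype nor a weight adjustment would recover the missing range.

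Could that happen without my noticing, though? A floor would be plain in the wild-type latencies, which I am already examining trial by trial across several speeds, so I need not mistake it for a match. It is a condition on reading the result and gives me no reason to abandon the test. The lack of earlier rod work also has a benefit. Ear notching, body composition and sucrose preference teach no motor skill, so a clumsy knockout will have had no chance to catch up through practice.

I'll run the rotarod at twelve weeks as proposed, at fixed speeds from 20 to 32 RPM with two trials each, using coded animals in balanced morning order. I'll analyse latency by genotype, speed, trial and sex, with weight as a covariate and repeated measures on each mouse. Provided the wild types give usable latencies and the confidence interval excludes a shortfall I've defined beforehand, I'll report no detectable rotarod deficit and take the line into the foraging study.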